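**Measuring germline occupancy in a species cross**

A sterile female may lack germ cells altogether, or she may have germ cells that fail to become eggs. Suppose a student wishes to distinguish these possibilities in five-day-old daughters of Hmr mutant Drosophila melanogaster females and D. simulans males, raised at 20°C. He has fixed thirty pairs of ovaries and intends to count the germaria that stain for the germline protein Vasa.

He must first select an antibody that labels germaria in pure simulans as well as pure melanogaster. Although hybrids inherit both vasa alleles, only the simulans product has been seen before stage 4. The familiar DSHB rat monoclonal does not detect that product and could make almost every populated germarium seem vacant. Using the validated antibody, he should divide positive germaria by all those examined, expecting considerable real loss. Because evidence for this timing is limited, he should also add the monoclonal in another channel and note how many positives it overlooks.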